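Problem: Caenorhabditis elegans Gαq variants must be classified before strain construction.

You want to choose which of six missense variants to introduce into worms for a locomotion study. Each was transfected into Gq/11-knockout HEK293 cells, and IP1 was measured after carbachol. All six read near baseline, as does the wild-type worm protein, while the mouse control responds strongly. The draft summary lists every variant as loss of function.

The wild-type worm protein is also silent, so these data cannot classify variants. Mouse Gαq validates only the assay. Repeat with 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3 plasmid together per 10 cm dish, because a nematode Gαq can require both additions while responding with neither singly. Results elsewhere are mixed, and the need for each is unestablished for this protein. Check wild type with both, either and neither, against matched Gαq-free controls. Score variants only once wild type reproducibly gives a dose-dependent response above control.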